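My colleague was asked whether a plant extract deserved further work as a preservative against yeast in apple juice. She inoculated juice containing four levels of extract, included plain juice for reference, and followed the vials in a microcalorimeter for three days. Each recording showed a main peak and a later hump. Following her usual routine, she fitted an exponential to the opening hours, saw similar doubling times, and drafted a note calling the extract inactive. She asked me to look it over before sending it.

That note could discard an extract that works. The doubling times say nothing about the later hump, where the yeast's metabolism and sensitivity may differ. Even in the opening hours, a higher maximal rate can conceal poorer nutrient affinity. I recommended reanalyzing the same files as follows.

Integrate the power P to obtain cumulative heat H, and graph P against H. This removes delays and helps corresponding phases line up. Use the peak and hump to mark consecutive segments, without summing them or restarting H. Leave out transitions and any late stress tail.

Model each segment as P = r0·H·(H0 − H)/(H0 − H + Hf). The parameters are the saturated growth rate r0, the extrapolated heat at exhaustion H0, and the half-saturation constant Hf, which rises as apparent affinity falls. For a heavy inoculum, add its heat equivalent to the leading H.

From the segment's peak (Hm, Pm), try values of s between 0.5 and 1, taking H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. Repeat with nearby peak positions and retain the smallest residuals.

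Their standard deviation should be under about 1.5% of peak power, and the first segment's starting slope should match r0·H0/(H0 + Hf). Alter the fitting window and peak height to see whether the answers hold. Distrust separate r0 and Hf values when s approaches 0.5, and leave segments peaking before H0/2 unfitted.

Finally, compute x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control, and connect the points in dose order. Plain juice sits at (0.5, 0.5). A vertical drop indicates a reduced maximal rate, a path toward the origin indicates reduced affinity, and a sideways path indicates compensation. Any y above 0.5 indicates stimulation.

Her revised note should give both coordinates for each phase. Because the approach rests on a little work with metals, she should check any effect against yeast counts in fresh vials.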